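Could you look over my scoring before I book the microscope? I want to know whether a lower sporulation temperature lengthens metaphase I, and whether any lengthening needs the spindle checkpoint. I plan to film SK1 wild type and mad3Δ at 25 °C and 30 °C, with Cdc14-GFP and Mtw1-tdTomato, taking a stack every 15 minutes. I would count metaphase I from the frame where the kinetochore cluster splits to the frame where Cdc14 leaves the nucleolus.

Your scoring suits these strains. Cdc14 release becomes misleading in SK1 cells lacking Mad1 or Mad2, where it often precedes kinetochore splitting in meiosis I and the approach to splitting is slow. Checkpoint loss alone does not do that. Your only mutant is mad3Δ, which keeps the normal order, so release is a reasonable anaphase I marker in both of your genotypes. For each cell, subtract the splitting time from the release time. Then compare the effect of temperature on that duration between wild type and mad3Δ, using the reporters you have chosen.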